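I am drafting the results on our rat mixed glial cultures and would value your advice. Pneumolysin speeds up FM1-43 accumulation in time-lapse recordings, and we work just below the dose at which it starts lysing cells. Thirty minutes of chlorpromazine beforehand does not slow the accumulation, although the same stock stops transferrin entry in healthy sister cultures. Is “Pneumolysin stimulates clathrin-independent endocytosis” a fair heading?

That heading is premature. Your lysis limit was established without chlorpromazine, which can increase pneumolysin's cytotoxicity and fail to inhibit at high toxin doses despite inhibiting at low ones. Evidence is sparse, so find your own threshold.

Record vehicle, drug-only, toxin-only and combined cultures, scoring the proportion stained by propidium iodide throughout. Then repeat with half, a quarter and an eighth as much toxin. Judge inhibition where stimulation persists, fewer than about 5% stain, and the drug causes no additional staining. A failure confined to damaging doses cannot support your heading.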